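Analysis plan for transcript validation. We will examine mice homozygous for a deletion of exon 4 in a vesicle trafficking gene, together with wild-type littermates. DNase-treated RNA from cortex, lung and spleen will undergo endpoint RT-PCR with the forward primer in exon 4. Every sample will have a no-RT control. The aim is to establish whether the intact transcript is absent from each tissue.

Band size will not decide the outcome, because transcribed retrocopies (reinserted spliced mRNAs) can retain both primer sites and give wild-type-sized products in true nulls despite clean no-RT controls. We will first search mouse assemblies with the spliced sequence for intronless matches. If any fit our primers, we will digest both genotypes' products at a parent-specific restriction site, using pure parental product as the digestion control. Validation requires fragments in wild types and none in knockouts. Residual bands will be cloned, and several clones sequenced to identify their source loci.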